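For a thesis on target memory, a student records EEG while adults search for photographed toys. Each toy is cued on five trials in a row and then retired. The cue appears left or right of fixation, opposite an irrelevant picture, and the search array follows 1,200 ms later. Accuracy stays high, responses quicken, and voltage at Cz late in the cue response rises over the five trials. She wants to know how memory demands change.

1. What would a quick conclusion of "larger late positive component, greater load" get wrong?

It assumes that rising voltage means a growing positivity. With photographic cues, a negative slow wave may be subsiding, so the conclusion could reverse the direction of the component's change.

2. How should she identify and measure the activity?

She should pool presentations and examine Fz, Cz, Pz and a 475–700 ms map, using averaged mastoids and a 200 ms pre-cue baseline. A positive centroparietal distribution supports the conventional name, while a persistent negative frontocentral one supports the slow wave. For the latter, she takes signed Cz means, where later minus first is positive if the wave shrinks. She scores the N2 (200–250 ms) and N400 (350–450 ms) apart from it.

3. Would a smaller wave prove that load fell?

No. The evidence is sparse, and familiarity could contribute. She should check whether contralateral delay activity also shrinks as performance improves, using contralateral minus ipsilateral voltage at PO7/8 and P7/8 over 300–1000 ms.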